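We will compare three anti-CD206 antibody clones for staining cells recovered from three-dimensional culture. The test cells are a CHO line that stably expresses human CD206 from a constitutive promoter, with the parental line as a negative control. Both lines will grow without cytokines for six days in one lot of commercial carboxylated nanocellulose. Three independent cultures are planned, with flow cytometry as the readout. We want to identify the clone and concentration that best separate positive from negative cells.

We considered whether the matrix should be changed. The anionic group on cellulose matters when the gel itself must induce CD206 in monocytes, and phosphorylated fibrils then clearly outperform carboxylated ones. Here a constitutive promoter supplies the receptor in an established cell line. There is no monocyte differentiation for the gel to direct, so we will keep the carboxylated product and run a standard antibody titration.

Cells from each culture will be recovered by the same procedure and divided among all three clones. Each clone will be tested in a twofold dilution series on both lines, with the same fluorophore, cell number, staining time and instrument settings. Analysis will be restricted to live single cells.

At each concentration we will calculate the stain index, which is the positive median minus the parental median, divided by twice the standard deviation of the parental signal. We will compare clones within each culture and report all three replicates. The clone with the highest consistent index will be adopted at the lowest concentration that reaches its plateau.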